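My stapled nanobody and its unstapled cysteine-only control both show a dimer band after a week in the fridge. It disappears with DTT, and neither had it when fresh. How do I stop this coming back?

Cap the leftover free cysteine, or freeze the protein while fresh. A dimer that disappears with DTT is disulfide-linked. That is expected for your control, but a closed staple uses up the engineered cysteine, so your stapled batch probably contains some unstapled protein.

For the next prep, I would do the following:

1. Check staple closure by intact mass, looking for a 36 Da loss with chloroacetamide chemistry. Iodoacetamide adds 57 Da per free thiol.
2. If closure is incomplete, treat briefly with 0.5 mM TCEP on ice, desalt, and incubate at 10 to 20 µM overnight at pH 8 and room temperature.
3. Cap what remains with 5 mM iodoacetamide for 30 minutes in the dark, then isolate the monomer by gel filtration. Do this last, since capping prevents stapling. Treat the control too, keeping some uncapped for comparison.
4. Store at pH 6 to 6.5 with 1 mM EDTA to slow oxidation, and flash-freeze single-use aliquots with 10% glycerol for storage at −80 °C.

If fully stapled protein still dimerises, suspect an incompletely formed native disulfide and try periplasmic expression or SHuffle cells. Avoid storage in DTT or TCEP, which can open that bond.

Add 20 mM N-ethylmaleimide to your nonreducing sample buffer so that disulfides cannot form during heating.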